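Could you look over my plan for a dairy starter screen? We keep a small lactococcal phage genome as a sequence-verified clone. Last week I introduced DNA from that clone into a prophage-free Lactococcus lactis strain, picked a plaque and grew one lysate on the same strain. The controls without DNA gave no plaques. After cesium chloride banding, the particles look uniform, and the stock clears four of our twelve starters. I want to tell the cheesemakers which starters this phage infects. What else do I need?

You need only a standard plating experiment. The identity of a stock becomes a concern when it descends from a natural community, such as whey or pond water. Two phages that look alike can stay together through repeated plaque picking and a density gradient, so such a stock needs de novo assembly before its hosts are credited to one phage.

Yours began as one verified cloned genome in cells with no prophage, and your controls were blank. There was no companion to carry through purification, so you can leave out the mixture tests.

1. Prepare tenfold dilutions of the stock, and plate them on each starter and the propagation strain in your usual calcium-supplemented overlay.
2. Calculate each titer as the plaque count divided by the product of the volume plated and the dilution.
3. Divide each starter's titer by that on the propagation strain, and repeat with independent cultures.
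4. Record clearing without individual plaques as unconfirmed, unless the titer rises in liquid culture.

Give the cheesemakers the confirmed starters as this phage's hosts.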